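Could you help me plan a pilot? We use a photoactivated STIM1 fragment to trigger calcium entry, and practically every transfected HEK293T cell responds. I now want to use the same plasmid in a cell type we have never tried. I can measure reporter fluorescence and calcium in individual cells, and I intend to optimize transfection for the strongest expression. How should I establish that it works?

Test the actuator with and without its species-matched Orai on one transcript, across all expression levels. With only native channels available, stronger expression can produce smaller calcium signals, so your optimization could hide a functional tool. Evidence for this is limited to one β-cell line, and many cell types need no help. Keep dim cells and nonresponders, and graph each cell's change from its unstimulated baseline against reporter fluorescence. If the actuator alone slopes downward, confirm that added Orai rescues bright cells and use that version. If you are studying native Orai, lower actuator expression instead.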